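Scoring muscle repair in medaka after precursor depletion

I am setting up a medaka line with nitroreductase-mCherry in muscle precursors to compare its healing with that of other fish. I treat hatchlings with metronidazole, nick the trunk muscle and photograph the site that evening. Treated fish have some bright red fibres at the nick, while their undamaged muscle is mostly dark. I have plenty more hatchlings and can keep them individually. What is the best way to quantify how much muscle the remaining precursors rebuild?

Best answer: Follow the same fibres from before the nick until about three days afterwards, so you know when each turned red and whether it stayed red. In larval zebrafish, ablation plus wounding can colour existing fibres within hours. The likely cause is mCherry escaping from dying cells and entering damaged fibres. Your evening photographs therefore cannot show that precursors rebuilt anything, or even survived.

Take stacks at unchanged settings after treatment, a few hours after injury and then daily. Cover nicked and intact myotomes in both drug and vehicle fish. Set aside fibres labelled at baseline, and record rapid, fading label restricted to treated wounds as probable uptake. Your repair score is the number that acquire lasting label later. That starts at around one to two days in zebrafish, but get the medaka timing from your vehicle group.

The uptake explanation is indirect and needs testing in your species. Check that the early signal requires both drug and injury and really does fade. It would not readily explain persistent colour or red uninjured fibres. To measure survival, count intact mononucleate cells separately, excluding mobile phagocytes full of debris.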